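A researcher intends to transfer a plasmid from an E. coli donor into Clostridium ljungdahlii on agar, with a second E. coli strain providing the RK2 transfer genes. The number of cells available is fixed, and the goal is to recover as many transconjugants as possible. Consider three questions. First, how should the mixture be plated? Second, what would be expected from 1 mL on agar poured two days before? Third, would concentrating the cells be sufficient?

1. Spread about 100 µL of concentrated mixture per plate, using well-dried, anaerobic agar poured about two weeks beforehand. These are working conditions and should not be read as sharp cutoffs.

2. The same cells would yield fewer transconjugants. Two-day-old agar counts as fresh, and in these C. ljungdahlii matings both freshness and a large volume reduce yield.

3. No. A 100 µL spread on fresh agar only roughly matches 1 mL on aged agar, while 100 µL on aged agar outperforms both. The researcher should therefore make both changes.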